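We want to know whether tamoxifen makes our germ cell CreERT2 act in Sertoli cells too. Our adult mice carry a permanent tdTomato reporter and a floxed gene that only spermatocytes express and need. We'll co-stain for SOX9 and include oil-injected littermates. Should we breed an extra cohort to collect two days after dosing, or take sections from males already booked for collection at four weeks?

Recombination without tamoxifen is the usual worry, but your oil-injected littermates will reveal that.

The four-week option puts a long delay between trigger and readout, and delays conceal effects when the affected cells are removed. That may well happen among your spermatocytes. They can lose a needed protein within days and die unreplaced, leaving mostly cells that escaped deletion. Anyone measuring their depletion would need closely spaced early samples.

For this to distort your answer, though, recombined Sertoli cells would have to vanish or lose their label. Adult Sertoli cells are long-lived, they don't use this gene, and the reporter switch is irreversible. Losing their neighbours won't erase the mark.

Use the four-week males. Score tdTomato in SOX9-positive cells, compare with the oil-injected group, and spare the extra cohort.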